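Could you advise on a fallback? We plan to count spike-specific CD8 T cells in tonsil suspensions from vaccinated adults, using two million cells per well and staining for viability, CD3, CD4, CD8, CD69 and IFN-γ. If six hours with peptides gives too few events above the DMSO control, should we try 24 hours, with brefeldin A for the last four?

You would be carrying an identifying signal into new conditions while assuming that it still picks out the same things. Signals are often shared, and a change of setting can bring in other sources, which then swell the count. In stool from people with short bowel syndrome, several genes used to recognise a bile acid pathway turn up even when its products are nearly absent, probably because other bacteria carry similar genes.

Your signal is IFN-γ, which you take to mean peptide recognition. Extra events could look like improved sensitivity while coming from cells that recognise no peptide at all.

In blood cells cultured for 24 hours, IFN-γ from true responders activates mucosal-associated invariant T (MAIT), γδ and NK cells, which can become most of the producers. DMSO wells lack that trigger, and bystanders raise CD69 too, so neither safeguard helps. Tonsil MAIT cells can also make IFN-γ in spike peptide cultures, but their timing and share need checking, so pilot eight against 24 hours in several donors and identify the producers by lineage. Try acquiring more cells at eight hours first. If you go longer, gate live CD3+ singlets and remove TCRγδ+ and Vα7.2+CD161-high cells before drawing the CD8 gate.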